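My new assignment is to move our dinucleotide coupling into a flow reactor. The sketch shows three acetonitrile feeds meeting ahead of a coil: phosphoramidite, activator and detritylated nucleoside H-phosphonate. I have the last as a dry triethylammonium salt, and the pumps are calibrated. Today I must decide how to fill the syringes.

That salt may form a slurry, which no activator feed will fix. Despite the missing trityl, I will pretreat it, protecting groups permitting. It gets ten minutes in dichloromethane (24 mL per mmol overall) with 10 equivalents of water and 9 of dichloroacetic acid, then 18 of pyridine. After evaporation and three dry acetonitrile co-evaporations, without washing, it should dissolve better. Residual pyridinium dichloroacetate probably makes the third feed unnecessary. Evidence is slight, so I will confirm a clear solution before pumping and check the outflow by phosphorus NMR.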